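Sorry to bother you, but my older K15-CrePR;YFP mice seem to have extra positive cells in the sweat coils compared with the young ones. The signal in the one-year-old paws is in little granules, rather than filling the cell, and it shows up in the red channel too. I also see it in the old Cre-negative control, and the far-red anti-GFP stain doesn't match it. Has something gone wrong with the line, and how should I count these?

Nothing here suggests a problem with your line. Those granules are almost certainly lipofuscin, an autofluorescent pigment that accumulates in sweat coils with age. It glows across channels, doesn't need Cre and isn't recognized by anti-GFP, just as you describe.

I'd count them this way:

1. Use the far-red anti-GFP channel for every age group, since lipofuscin is usually weaker there.
2. Set the threshold on age-matched Cre-negative sections stained and imaged identically.
3. Call a cell positive only if it has diffuse, cell-filling antibody signal around or including a DAPI-stained nucleus. Granules alone don't count, but a properly stained cell that also contains granules does.
4. Keep the red channel empty as an autofluorescence check, provided you aren't using it for a stain.
5. Report positives as a fraction of coil cells per mouse, scoring blind where possible and recounting any samples scored on native YFP.

If the granules still get in the way, apply TrueBlack or 0.1% Sudan Black B in 70% ethanol, the latter for about ten minutes after immunostaining. Test a spare section first, because Sudan Black can add far-red background, making TrueBlack the better choice here.

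Your existing images should be usable if they include the anti-GFP channel, and the apparent increase with age may well disappear on recounting.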